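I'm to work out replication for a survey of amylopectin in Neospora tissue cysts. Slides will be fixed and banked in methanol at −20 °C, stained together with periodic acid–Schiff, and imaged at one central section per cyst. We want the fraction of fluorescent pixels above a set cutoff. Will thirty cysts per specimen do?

Before counting, I notice that brightness stands in for quantity, and that every specimen passes through one preservative first. If handling shifts the signal, it shifts all the replicates, and averaging only makes a biased figure more precise.

Alcohol makes sense for soluble glycogen, but amylopectin doesn't dissolve in water. In Toxoplasma cysts, methanol fixation and storage dim this stain, for unknown reasons, although trends persist. I can only suspect the same of Neospora. If it holds, we'd underreport the fraction above our cutoff.

So thirty stays provisional until I've split one preparation. Half gets methanol. Half gets what gives the stronger Toxoplasma signal: 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then PBS at 4 °C. I'll stain them together and use one unsaturated exposure. If the methanol half is dimmer, the whole survey goes into paraformaldehyde and cold PBS.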